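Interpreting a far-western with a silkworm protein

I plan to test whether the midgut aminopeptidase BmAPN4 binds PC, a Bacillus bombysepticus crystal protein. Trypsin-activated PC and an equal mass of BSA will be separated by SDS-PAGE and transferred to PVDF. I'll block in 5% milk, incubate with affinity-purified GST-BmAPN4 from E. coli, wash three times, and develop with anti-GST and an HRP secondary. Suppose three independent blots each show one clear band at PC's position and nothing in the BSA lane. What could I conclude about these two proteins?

Your readout detects GST, so the first question is whether the tag or antibodies could produce the band themselves. General sticking to PVDF would give a haze, and indiscriminate sticking to protein should also mark BSA, although BSA is a fairly undemanding control. The artefact would therefore need some preference for PC.

As a rough estimate, a microgram of PC is 10–30 pmol, while chemiluminescence detects femtomoles, so very low occupancy could be visible. However, the probe must also survive washing and antibody incubations lasting an hour or more. Weak micromolar contacts typically dissociate in seconds, and 5% milk supplies roughly 15 mg/ml of competing protein against perhaps a few µg/ml of probe. GST is soluble and usually inert under these conditions, and antibody cross-reaction would need a chance epitope. Both are unlikely explanations for a clear band, provided PC was not itself made as a GST fusion.

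The other limit is the state of the proteins. PC has been denatured and may only partly refold, while BmAPN4 from E. coli lacks its insect glycans and membrane anchor. Those changes could hide native contacts or expose new ones, which limits extrapolation to the gut.

You could reasonably conclude that recombinant BmAPN4 binds blotted, activated PC in vitro, most likely directly and without needing glycosylation. Include a strip probed with equimolar GST alone, which checks the tag and both antibodies together and which I expect to be blank. Affinity, native binding and receptor function would need separate solution and cell assays.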